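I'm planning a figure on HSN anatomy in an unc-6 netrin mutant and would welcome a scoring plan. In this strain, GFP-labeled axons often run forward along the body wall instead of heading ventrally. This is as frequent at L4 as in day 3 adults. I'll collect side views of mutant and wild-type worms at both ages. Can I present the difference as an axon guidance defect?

Yes. An odd HSN path needs a different reading when the axon projects properly at L4 and bends later. That happens in worms with pan-neuronal APOE4, where proximal kinks and hooks increase during adulthood and track egg-laying failure. Dismissing those as guidance errors throws away a useful readout.

Your axons are already misrouted at L4, and the frequency stays level afterward. That places the defect during outgrowth, which fits netrin's established role in ventral guidance. The ordinary plan applies:

1. Stage mutant and wild-type animals together, using the same reporter in both.

2. Image worms lying on their sides, so that the ventral direction is clear, and code the files.

3. Record whether each axon grows ventrally to the nerve cord or takes another route.

4. Compare the misrouted fractions between genotypes at each age, using a chi-squared test or Fisher's exact test if counts are small.

Lead the figure with the L4 comparison, show the adults as evidence that the phenotype persists, and call it a guidance defect.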